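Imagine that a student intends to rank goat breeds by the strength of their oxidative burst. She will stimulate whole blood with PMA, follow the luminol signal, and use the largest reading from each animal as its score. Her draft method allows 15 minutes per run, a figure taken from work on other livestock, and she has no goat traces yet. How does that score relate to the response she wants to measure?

Let the light L(t) rise to a peak at time p, and let recording stop at T. If T < p, the largest reading is L(T), which is below L(p). Two equally strong responses can then score differently simply because one is slower. She therefore needs T > p, which only a clear fall confirms.

In horse blood with about 0.9 µM PMA, p is around 50–60 minutes. Goats may differ, but 15 minutes is a gamble. She should follow a few samples per breed for 90–120 minutes, or until they clearly decline, and set T beyond the slowest downturn.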